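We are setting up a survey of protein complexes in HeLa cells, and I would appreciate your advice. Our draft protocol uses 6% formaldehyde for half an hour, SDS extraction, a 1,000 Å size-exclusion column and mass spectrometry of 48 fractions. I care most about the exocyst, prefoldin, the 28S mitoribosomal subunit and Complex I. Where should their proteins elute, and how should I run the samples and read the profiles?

Establish that crosslinking works in each compartment before assigning any complex its assembled size. SDS releases subunits that lack covalent links, and formaldehyde entering a cell does not ensure that enough links form. Exocyst and prefoldin should survive your protocol. However, expect the 28S proteins, which sit in the mitochondrial matrix, and most proteins of Complex I, which projects into it, to elute late as monomers. For 28S, that means tens of kilodaltons instead of about a megadalton.

1. Run a formaldehyde series and immunoblot it. Aim for tubulin mostly above dimer size and GAPDH mostly at or below tetramer size. Both are cytosolic, so also probe a 28S protein and a Complex I subunit.
2. Extract in 4% SDS at 37 °C or below, and run the column in 0.2% SDS. It resolves roughly 8 kDa to 2 MDa, but calibrate it in that buffer, because unfolding alters apparent size. Reverse the links at 95 °C only once fractions are collected.
3. For every peak, divide apparent mass by monomer mass. Values near one throughout a complex suggest it came apart. Leave void peaks and values of about two or less out of interaction prediction.
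4. Take the median of the pairwise Pearson correlations among each complex's subunits. Read it alongside peak position, since free proteins of similar size also travel together.
5. Separate an unfixed extract natively. If a complex is intact there but monomeric in your fixed sample, it probably received too few links, and you should use the native profiles. You could try other concentrations or an NHS-diazirine reagent, although neither is a proven fix.

Treat other matrix complexes as at risk, but do not write off all mitochondrial ones, since MICOS can stay assembled. The evidence for the matrix pattern is thin, and the cause could be either reagent access or chemistry, so let your own controls decide.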